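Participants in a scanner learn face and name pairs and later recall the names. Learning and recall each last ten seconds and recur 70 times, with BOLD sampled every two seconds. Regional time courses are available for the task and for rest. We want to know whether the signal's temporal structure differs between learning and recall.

For a fractal signal, cumulatively summing the demeaned values and detrending quadratically in windows of size s leaves a root-mean-square residual F(s) ∝ s^H. Five samples cannot establish that slope, so we join each phase's onset-aligned segments.

Joining changes the trial rhythm and shortens the usable scaling range. This may explain, though it is untested, why H generally rises above the intact run's value towards segmented rest. Subtracting the intact value therefore mixes cognition with processing. It follows that we should compare learning, recall and length-matched, shuffled ten-second rest segments, region by region, over shared small scales.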